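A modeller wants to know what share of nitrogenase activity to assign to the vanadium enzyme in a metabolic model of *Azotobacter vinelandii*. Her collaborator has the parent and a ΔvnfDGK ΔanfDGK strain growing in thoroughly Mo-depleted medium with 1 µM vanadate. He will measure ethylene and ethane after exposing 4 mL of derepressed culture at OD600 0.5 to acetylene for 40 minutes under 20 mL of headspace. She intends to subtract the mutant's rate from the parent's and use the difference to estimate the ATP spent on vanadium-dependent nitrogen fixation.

The ATP estimate depends on what the subtraction measures, so begin with the sources of the gas.

1. Each active enzyme adds ethylene to the same headspace. After blank correction, the parent's rate is P = A + N, where A comes from alternative nitrogenases and N from NifDK. The mutant's rate is M = N′, the output of its own NifDK.

2. Subtraction gives P − M = A + (N − N′). This equals A only if deletion leaves NifDK activity unchanged.

3. That assumption fails here. The mutant accumulates much more NifDK than its parent and retains the genes for making FeV-co, which NifDK plausibly accepts. Expect M to be about as large as P. The difference can therefore be zero even when A supplies most of the parent's activity.

4. Gas accumulates as rate × OD600 × culture volume × time. A planning rate of 1.6 nmol/min/mL at OD600 1 gives 1.6 × 0.5 × 4 × 40 = 128 nmol. One nmol per mL of gas is about 25 ppm, so calibrate around 25 × 128 / 20 = 160 ppm for both strains.

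5. Ethane could separate the contributions only if each protein had a known, distinct ratio. Both strains can give about 0.6%, here roughly 1 ppm, so ethane cannot rescue the calculation.

6. Leftover Mo supports approximately 0.2 nmol ethylene/min per pmol. Measure cellular Mo by ICP-MS and multiply. Less than 0.7 pmol per mL at OD600 1 explains at most about 0.14 nmol/min/mL, under a tenth of the expected rate.

The modeller should therefore drop the subtraction. Her collaborator should add a ΔnifDK strain and immunoblot all strains for NifDK, VnfK and VnfG to establish which proteins the parent contains. The ATP budget also needs a direct fixation rate, such as ¹⁵N₂ incorporation, because equal ethylene output does not establish equal N₂ reduction.

The planning values rest on limited evidence and need a pilot run. FeV-co insertion remains an inference, testable with vanadium-free cultures and purified NifDK.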